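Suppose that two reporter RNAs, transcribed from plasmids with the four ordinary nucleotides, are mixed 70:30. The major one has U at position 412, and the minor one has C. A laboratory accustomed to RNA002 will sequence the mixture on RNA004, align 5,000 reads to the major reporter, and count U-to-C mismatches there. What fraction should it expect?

A mismatch count is being carried from one chemistry to its successor. Such a count can collapse if it depends on the instrument misreading something, because a better instrument makes fewer mistakes. This can happen with pseudouridine, which RNA002 often reports as C and RNA004 may read as U. Laboratories differ on the extent, so anyone mapping that modification should check with synthetic standards, and score Dorado occupancy minus unmodified background.

Here, however, both RNAs are made from ordinary nucleotides, and the minor one really contains cytidine. Its mismatch to the reference is a correct reading, which greater accuracy preserves.

The laboratory should count in the usual way, dividing C calls by the sum of U and C calls, and expect about 30%, allowing for sampling and ordinary sequencing error.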